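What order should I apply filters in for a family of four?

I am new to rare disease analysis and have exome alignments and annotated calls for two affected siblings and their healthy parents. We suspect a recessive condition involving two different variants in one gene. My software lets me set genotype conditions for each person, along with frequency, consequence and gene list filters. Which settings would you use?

Leave both parents set to "any" and turn the gene list off. Ask for rare coding or splice-region variants heterozygous in both siblings, and keep genes with at least two.

Export the parental genotypes as columns for sorting. One variant from the mother and one from the father makes a leading candidate. As a compulsory condition, though, that pattern loses true pairs at about twice the rate at which a carrier parent is missed. Allowing blank genotypes is only a partial fix, because carriers also get labeled 0/0, especially next to repeats.

Pay particular attention to variants that both children have and apparently nobody transmitted. Load the family into an alignment viewer and check alternate reads, coverage, strands and nearby indels, however good the quality scores look. Matching evidence in a parent supports inheritance, low depth is inconclusive, and recurrence in unrelated people points to an artifact. Parental mosaicism is also possible.

You will have extra pairs to review. Eliminate them on read evidence, then verify the remaining variants and their segregation by Sanger sequencing.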